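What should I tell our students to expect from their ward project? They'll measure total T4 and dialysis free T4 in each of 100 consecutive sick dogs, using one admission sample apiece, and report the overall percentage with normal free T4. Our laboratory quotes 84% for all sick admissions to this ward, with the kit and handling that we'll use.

Long-stay patients won't be counted twice, as each dog contributes one sample. Borrowing an overall rate does call for thought, because it fails when you keep only a subset chosen by something tied to the outcome. Keeping only dogs with low total T4 would discard those whose free T4 is most reliably normal, making 84% optimistic. Euthyroid dogs in that subset are normal 41% to 97% of the time, with unexplained disagreement between laboratories, so anyone studying them should check local figures and retest two to four weeks after discharge before diagnosing hypothyroidism.

Your students, however, will count every dog, whatever its total T4. Nothing is filtered out, and the quoted rate comes from the same ward and assay, so the pooled figure is the right one. Tell them to expect about 84 normal results, give or take seven, and run the project as written.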